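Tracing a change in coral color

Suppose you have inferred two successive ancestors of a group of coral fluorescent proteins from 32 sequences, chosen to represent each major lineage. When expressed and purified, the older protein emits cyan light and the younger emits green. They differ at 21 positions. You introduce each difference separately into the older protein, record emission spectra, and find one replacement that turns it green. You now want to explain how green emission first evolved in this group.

The spectra show that the replacement is sufficient for green emission. Whether it occurred between these ancestors is a separate inference. If the few sampled descendants acquired the residue independently, reconstruction can merge their gains into one early event. The misplaced residue will still turn the protein green, so mutagenesis cannot expose the error.

The main remedy is denser sampling. Collect every usable homolog, including those in transcriptomes. Sample within each lineage, paying particular attention to early-branching members, and add close outgroups. Then estimate the tree and both ancestors afresh and list their differences again. Alternative ancestors drawn from the original alignment are no substitute, because they inherit its gaps.

Next, map each candidate site onto the tree, read its posterior probabilities at both nodes, and count independent origins. Suspect convergence when a residue is missing from early-branching descendants but present in separate nested clades. Repeat the inference on subsets of increasing size to see whether its placement settles. Inspect the codons as well. Where a replacement requires two or three nucleotide changes, search for lineages with intermediate residues. That distance warrants caution but does not rule the replacement out.

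Now test the revised candidates in the revised older ancestor. If they are numerous, begin with those within about 10 Å of the chromophore and retained in most descendants. Test combinations for interactions, and repeat the strongest candidate in another reconstruction. Finding that the new ancestors are again cyan and green does not validate the old list of substitutions.

Name a likely historical cause only when both placement and effect hold. Until then, report sufficiency in the reconstructed background, with timing dependent on current sampling. Sparse reconstructions can be correct, and the evidence for this error comes from one enzyme family. No safe sequence count follows from it, so use your subsampling to judge stability.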